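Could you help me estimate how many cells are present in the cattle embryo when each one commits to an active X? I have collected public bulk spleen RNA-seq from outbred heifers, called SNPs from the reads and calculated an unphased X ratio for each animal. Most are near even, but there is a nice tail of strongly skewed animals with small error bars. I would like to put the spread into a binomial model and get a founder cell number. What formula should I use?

Using your present ratios could give you too few founder cells. The estimate varies inversely with the variance, so that tail has great influence. Some public cattle samples are imbalanced on autosomes as well as the X, possibly through pooling, contamination or chimerism, though the cause is unproven. Neither small error bars nor reference-bias filters exclude this. I would proceed as follows.

1. Rebuild the SNP table with mapping bias corrected. Demand ten reads for each allele, retain the best-covered SNP in each gene, and remove sites with an across-heifer mean reference fraction outside 0.40–0.60.

2. Mask pseudoautosomal and escape regions. Look for megabase bins averaging less than about 0.65 among animals provisionally at 0.70 or more, lowering both numbers if few qualify.

3. Wherever ten or more SNPs survive, transform reference fractions to x = max(r, 1 − r). Obtain μ, between 0.5 and 1, by maximum likelihood under Normal(x; μ, σ) + Normal(x; 1 − μ, σ).

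4. Now do the check on which your answer depends. For every heifer, call, filter and fit the two autosomes closest to the X in length, changing no thresholds. Verify that most estimates sit at 0.50–0.60.

5. Drop any heifer with either autosome at 0.60 or above. Plot the autosomes against each other and against the X to see where your tail falls. Three raised values mean a global effect. One raised autosome also disqualifies her, since its cause might act on the X.

6. Treat only the remaining X values as approximate cell fractions. If N cells choose independently with equal probability, the variance is 0.25/N, so N ≈ 0.25 / mean[(μ − 0.5)²]. Measure deviations from 0.5, because the mean of folded values is shifted upward. Bootstrap over animals for an interval.

Present N as a rough effective number. Ratios below 0.60 are poorly resolved, X-specific artifacts can pass the screen, and almost completely skewed animals are missed without DNA genotypes.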